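A vaccine analyst would naturally assume that one clean standard serves for every formulation. But the preservative thimerosal accompanies some samples onto the antibody plate and lowers the signal, possibly by harming a reagent. Since low signal means more antigen in that assay, those vaccines can look more potent than they are.

Someone comparing plasma extracts could be fooled too. Certain amino acids give larger mass spectrometry peaks once most sodium is removed, probably because the sodium was stifling ionisation. In each case, a difference in background passes for a difference in amount.

I thought of both on reading your proposal.

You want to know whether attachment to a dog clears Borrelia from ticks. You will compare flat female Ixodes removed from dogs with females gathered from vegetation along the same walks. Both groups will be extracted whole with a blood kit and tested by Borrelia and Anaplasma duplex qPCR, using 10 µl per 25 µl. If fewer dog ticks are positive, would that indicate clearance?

Your groups may differ in background as well. Attachment could bring something into the extract, as formulation brings thimerosal, although here lost signal reads as less target. It would imitate exactly the clearance you hope to see.

Ticks taken from hosts can yield inhibitory extracts without any visible meal. The substance is unidentified, and some laboratories see no problem, so you must check. Normal Cq values among your positives won't settle it, because affected reactions tend to fail altogether, sometimes for only one target.

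Take 40–50 negative extracts from the dog ticks, since the others cannot stand in for them. Add both targets, run 2, 5 and 10 µl with a spike-only control, and count each target's failures. Then compare both groups in duplicate at one failure-free volume, probably 2 µl.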